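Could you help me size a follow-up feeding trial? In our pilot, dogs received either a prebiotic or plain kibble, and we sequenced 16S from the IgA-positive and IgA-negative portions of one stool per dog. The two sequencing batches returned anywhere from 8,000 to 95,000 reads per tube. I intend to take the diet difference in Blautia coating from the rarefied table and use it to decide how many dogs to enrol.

Your enrolment depends on that pilot difference, so check it first. When a dog's two libraries start at different depths, its coating score can be shifted even in a rarefied table. If the true diet effect is half your estimate, you need roughly four times as many dogs.

Recover the raw totals and compute rel_depth = log2(positive reads / negative reads). Graph this by diet and batch. Should the diets show little overlap, resequence before using the pilot.

Score the rarefied proportions, with a pseudocount added, as −(log pos − log neg) / (log pos + log neg). No dependable correction factor is known, so test rel_depth in your own profiles with Euclidean PERMANOVA, and plot Blautia's score against it within each diet.

Next, fit score ~ diet + rel_depth + batch + age + sex and bootstrap the diet coefficient. For 80% power at a two-sided 5% level, allow about 16 × (residual SD / adjusted difference)² dogs per arm. Repeat across the bootstrap interval and with the unadjusted estimate, since imbalance may partly reflect real coating. In the new trial, aim for matched depths and prespecify the covariate.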